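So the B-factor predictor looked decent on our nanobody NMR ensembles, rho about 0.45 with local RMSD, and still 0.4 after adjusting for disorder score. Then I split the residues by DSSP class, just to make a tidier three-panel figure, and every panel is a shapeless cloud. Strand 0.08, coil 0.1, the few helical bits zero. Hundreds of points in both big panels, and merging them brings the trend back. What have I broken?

Probably nothing. Your predictor distinguishes strands from loops, but barely ranks residues within either class. Strands score low on both axes and coils high, so merging the two clouds produces a trend, an effect related to Simpson's paradox. Adjusting for disorder score would not remove it, because that score is a poor stand-in for secondary structure in a folded domain.

Three checks will settle what you can claim:

1. Predict secondary structure with PSIPRED, score helix = 1, strand = 2, coil = 3, and correlate that with RMSD. This is the baseline to beat, since DSSP would supply information a sequence-only predictor lacks. Calculate rho for baseline and predictor in each nanobody, and compare with a paired Wilcoxon test if you have enough. If the baseline does about as well, and the predictor's partial correlation controlling for DSSP class is near 0.1, the predictor adds little beyond secondary structure.
2. Calculate within-class correlations for each nanobody separately. Ensembles differ in overall tightness, so pooling can bury a real trend. If one appears, report the median across nanobodies.
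3. Look at the RMSD range in each panel. Strands may vary too little to rank, so coil is the more telling test. Separate CDRs from framework loops, particularly CDR3, which can be mobile or packed against the framework.

For the figure, use one scatter plot coloured by class, reporting overall, baseline and within-class correlations. If you need to know which loops really move, use heteronuclear NOEs or chemical-shift-derived order parameters, since high local RMSD can also mean sparse restraints.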